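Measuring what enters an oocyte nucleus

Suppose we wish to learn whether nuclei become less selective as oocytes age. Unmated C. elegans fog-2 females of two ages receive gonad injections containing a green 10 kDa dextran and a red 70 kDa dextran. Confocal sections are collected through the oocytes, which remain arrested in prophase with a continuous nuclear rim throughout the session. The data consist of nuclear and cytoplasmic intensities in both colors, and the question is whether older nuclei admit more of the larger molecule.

A tracer must suit the state of the compartment being measured. In early worm embryos, dextran becomes concentrated in the spindle region once the nuclear envelope breaks down. Different sizes do so with similar timing, and dividing a protein's signal by any of them can hide true enrichment. That measurement calls for a change of chemistry, beginning with polyethylene glycol, which does not accumulate there.

The arrested oocytes, however, retain their envelopes and have formed no spindle. The quantity of interest is passage across a standing barrier, for which dextran is the standard probe. The ordinary procedure applies.

1. Use the same interval between injection and imaging for both ages, allowing the tracers to spread through the oocyte cytoplasm. Keep the microscope settings fixed and avoid saturation.
2. Measure background in each channel using uninjected animals of the corresponding age, since autofluorescence changes as worms grow older.
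3. Select a section through the middle of each nucleus. Draw one region inside it, clear of the rim, chromosomes and any nucleolus, and another in the adjacent cytoplasm.
4. For each color, calculate R = (nuclear mean − background)/(cytoplasmic mean − background). This ratio compensates for differences in the amount delivered.
5. Inspect the younger animals first. The small dextran should enter readily, while the large one should be mostly excluded. If the large one enters too, check the stock for free dye or small fragments.
6. Average R within each animal, using oocytes at comparable positions, and compare the ages with animals as the replicates.

A higher ratio for the 70 kDa dextran in older animals indicates a weaker permeability barrier, although it does not identify which component has changed. No additional reference polymer is needed to draw this conclusion.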